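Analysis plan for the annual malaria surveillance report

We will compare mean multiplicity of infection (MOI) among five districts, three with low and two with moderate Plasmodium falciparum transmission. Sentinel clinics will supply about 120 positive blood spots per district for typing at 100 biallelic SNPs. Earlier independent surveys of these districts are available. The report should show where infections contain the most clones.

MOI will be estimated with THE REAL McCOIL's categorical method under one regionally realistic cap (maxCOI). All districts will share it, because unequal caps could create or widen differences between them. The starting MOI will lie within the cap, and the report will state both.

We will avoid a blanket cap of 20 with the default start of 15. Under those settings, simulated low-transmission falciparum populations contain some single-clone samples estimated in the teens with no heterozygous calls. The worst errors cluster in a few datasets and raise mean MOI, so a district ranking could be distorted. Caps at the true maximum are more accurate in simulations, although the frequency of the problem in field samples is not established.

Our first candidate will be the highest MOI across the earlier surveys, a choice whose benefit is unconfirmed. For the reported run, each district's estimates will be plotted against heterozygous-call counts. Samples with zero calls of this kind and estimates well above 1, clipped or otherwise, will be listed beside the district mean as likely artifacts.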